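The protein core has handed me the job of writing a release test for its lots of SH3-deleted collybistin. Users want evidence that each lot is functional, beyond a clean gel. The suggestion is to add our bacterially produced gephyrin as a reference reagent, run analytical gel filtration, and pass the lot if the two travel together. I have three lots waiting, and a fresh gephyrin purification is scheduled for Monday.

Most people would choose the purest gephyrin trimer as the reference and test in ordinary buffer. If I did that, I would reject good lots. That mixture runs as two separate proteins even though the SH3 domain is gone, probably because trimers hold back the E-domain dimerization needed for assembly.

My specification therefore has to name the gephyrin peak and the lipid. On Monday I will ask for the higher oligomers at about 1.2 MDa to be bottled separately from the trimers. They should assemble unaided, brain lipid should bring trimers to a similar level, and oligomers plus lipid should beat both.

To qualify the test, I will take up dried Folch fraction I in buffer containing 1% dodecyl maltoside (DDM). One collybistin lot will meet each gephyrin pool, with lipid and without, at about 17 µM per ingredient. After half an hour on ice and a clearing spin, I will load Superose 6 equilibrated in Tris at pH 7.5, 150 mM NaCl and reductant. Micelle runs also get 0.01% DDM.

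I will record void peak height. For each protein, I will also divide its void band intensity by the sum over the void and both free-protein regions.

My blanks will be each protein alone with identical micelles, because a lipid-induced shift of collybistin could earn a false pass. DDM without lipid should give no boost, and the isolated E domain should give no complex. Retained molybdenum cofactor synthesis would reassure me that the oligomer reference is folded.

I do not know how reproducible this is as a release test, so I will repeat it across gephyrin preparations before setting a threshold. Then every lot gets the same pool and lipid stock. The certificate will report coelution only, because an apparent size above 5 MDa in the void is not a measured mass.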